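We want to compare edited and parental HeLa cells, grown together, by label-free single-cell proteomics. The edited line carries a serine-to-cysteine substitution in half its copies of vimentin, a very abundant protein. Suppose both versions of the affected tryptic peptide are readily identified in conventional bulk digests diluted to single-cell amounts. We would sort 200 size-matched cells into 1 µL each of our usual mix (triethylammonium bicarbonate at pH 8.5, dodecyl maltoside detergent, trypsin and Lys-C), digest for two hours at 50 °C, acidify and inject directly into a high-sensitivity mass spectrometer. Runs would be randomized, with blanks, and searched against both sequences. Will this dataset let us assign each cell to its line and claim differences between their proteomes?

Edited cells still make the serine peptide from their unedited copies, so only the cysteine peptide distinguishes the lines. A cell would be called parental because that peptide is missing, which makes its detection rate crucial.

Abundance alone does not worry me, since vimentin is plentiful and both peptides are seen at single-cell loads. Nor do culture and batch effects, because the cells grow together, are matched for size and run in random order, with blanks to reveal carryover.

But does the diluted bulk digest contain the same chemical species? Conventional preparation reduces and alkylates cysteines, giving one stable, capped form, whereas this mix does neither. A cysteine thiol has a pKa near 8.5, so about half will be reactive thiolate during two warm hours in a droplet exposed to air. Extreme dilution slows pairing between peptides, but does not protect against dissolved oxygen with trace metals, peroxides or other reactive contaminants. The signal could therefore split among several masses, and any surviving free thiol will differ in mass and retention from the capped peptide. Searching both sequences will not recover those products, and a fixed alkylation setting would miss even the intact form.

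The serine peptide has no equivalent weakness, so the errors would run one way. If 100 cells were edited and half lost their marker, the apparent parental group would contain 150 cells, a third of them edited. The recognized edited cells would also tend to be those richest in vimentin or best digested, which could create proteome differences as well as dilute real ones.

As planned, I would not trust this dataset to assign every cell or support the comparison. I am confident the bulk test leaves this risk open, though unsure how large the loss would be, and labs report mixed results on whether skipping reduction costs single-cell digests their cysteine peptides. I would add small-volume reduction and alkylation, with matching search settings, and confirm reliable calls on single cells sorted from each pure line before spending the 200 mixed cells.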